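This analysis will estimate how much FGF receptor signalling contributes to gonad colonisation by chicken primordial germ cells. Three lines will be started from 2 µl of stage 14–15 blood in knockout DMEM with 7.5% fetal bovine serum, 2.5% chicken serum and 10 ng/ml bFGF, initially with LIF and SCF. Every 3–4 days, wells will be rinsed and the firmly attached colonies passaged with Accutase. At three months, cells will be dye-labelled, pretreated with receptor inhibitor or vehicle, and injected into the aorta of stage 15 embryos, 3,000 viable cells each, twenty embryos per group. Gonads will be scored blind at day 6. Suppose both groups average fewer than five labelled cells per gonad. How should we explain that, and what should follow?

I first notice that the vehicle group has failed too. From 3,000 healthy primordial germ cells injected at stage 15, I would expect roughly tens to hundreds per gonad. With fewer than five in controls, there is almost no colonisation for an inhibitor to reduce.

Could three months of culture and Accutase have removed their homing ability? That would require near-complete loss in all three lines. Properly maintained chicken PGCs remain able to colonise gonads after long culture, and gentle dissociation is unlikely to cause lasting damage, so time and enzyme alone are poor explanations.

What am I keeping at each passage, though? Chicken PGCs grow as round cells in suspension or only loosely attached. Rinsing the wells and passaging firmly attached colonies discards them every few days. Even if I retained half each time, about 25 passages would select overwhelmingly for adherent cells. Those are likely to be somatic cells from the blood or PGC derivatives resembling embryonic germ cells, neither of which homes efficiently. They could look healthy and even stain for SSEA-1.

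Failed injections or dye loss could also give low counts, but a good membrane dye should last these few days, and checking for circulating labelled cells just after injection would exclude poor delivery.

My likeliest explanation is that the passaging selected the wrong population, so the result says nothing about FGF receptor involvement. I would check the existing lines for DAZL and CVH, then rederive them by carrying forward the floating and loosely attached cells, collecting them by gentle centrifugation. I would confirm germ cell markers and robust colonisation by vehicle-treated cells, ideally alongside freshly isolated PGCs, before repeating the inhibitor comparison.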